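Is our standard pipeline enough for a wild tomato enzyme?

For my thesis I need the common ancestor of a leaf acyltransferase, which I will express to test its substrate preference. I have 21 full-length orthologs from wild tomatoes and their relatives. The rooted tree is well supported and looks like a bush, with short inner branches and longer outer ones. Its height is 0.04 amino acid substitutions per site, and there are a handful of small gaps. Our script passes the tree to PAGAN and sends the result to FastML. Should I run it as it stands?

Yes, run it as it stands. The deciding number is your tree height of 0.04.

There is a situation in which that script would be a poor choice for a root. It combines a bushy tree with a depth of around one substitution per site and frequent indels, roughly five per hundred substitutions. There, handing PAGAN or Clustal Omega the true phylogeny can make the oldest ancestors worse even as the others improve. People with such families should start from MAFFT L-INS-i or E-INS-i and compare against PRANK run with their tree.

Your tree has that shape but only about a twenty-fifth of that depth. Any two of your proteins should be more than about 90 percent identical, so long matching stretches anchor the gaps. With splits this recent, aligners usually perform alike, and you have no reason to withhold the tree.

Here is the whole job.

1. Check that the sequences translate properly and that their names match the tip labels.
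2. Align them in PAGAN with your rooted tree, as the script already does.
3. Look over the gaps. If one sequence has an odd stretch, check its gene model for a wrong exon boundary or start codon.
4. Send the complete, untrimmed alignment and the same tree to FastML. Ask for marginal reconstruction, with indels handled by likelihood.
5. Make sure the node you extract really is the common ancestor you want, and save its sequence and per-site probabilities.
6. Confirm that its length is in line with the modern enzymes, and list any positions where a second residue has substantial support.

If one of those ambiguous positions lies near the substrate pocket, consider expressing both versions, since a single replacement can alter substrate preference. That would be a better use of your thesis time than benchmarking alignment programs on sequences this similar.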